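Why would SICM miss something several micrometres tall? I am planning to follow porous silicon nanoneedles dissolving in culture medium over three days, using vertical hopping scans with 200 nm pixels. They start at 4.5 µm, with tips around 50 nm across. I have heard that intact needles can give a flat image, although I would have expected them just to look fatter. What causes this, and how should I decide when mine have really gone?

The effect is real, but its cause hasn't been settled. Bare upright porous silicon needles can disappear from vertical scans at that pixel size while electron microscopy and tilted scans show them. In your experiment, that could pass for complete dissolution on day one.

Orientation probably matters. A pipette has little sideways sensitivity, so a wall running almost parallel to it may not lower the current enough to trigger a stop. It might also miss the tip and then shove past, bend or snap the shaft. You don't need to choose between these ideas to get a useful time course.

1. Mount the pipette at about 33° above the chip, with the hopping motion along the same axis. This is the change that reveals the needles. The angle fits under a water-immersion objective, though others might detect as well or better. Expect more noise than in vertical scans.
2. Size the hops for the starting height. Roughly, you need more than H/sin θ, which is 8.3 µm for yours.
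3. Allow for shadows of H/tan θ, about 7 µm initially. These can conceal the lower shafts of neighbours, and you will see only pipette-facing surfaces.
4. Scan at time zero, then use a fresh field at each time point.
5. Correct the slope and then rotate each image, since raw needles look like steps. The resulting dimensions aren't of proven accuracy, so check any shrinkage rate against electron microscopy of matched chips.

If you have to work vertically, test a spare cell-free patch of known height first, preferably with pixels of 25 nm or less and the lowest stable current drop. Compare it with unscanned neighbours by tilting or electron microscopy. Keep precisely those settings if the needles read full height and survive, and otherwise tilt.

For your endpoint, call the needles gone only when a tilted scan of a fresh field also finds none.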